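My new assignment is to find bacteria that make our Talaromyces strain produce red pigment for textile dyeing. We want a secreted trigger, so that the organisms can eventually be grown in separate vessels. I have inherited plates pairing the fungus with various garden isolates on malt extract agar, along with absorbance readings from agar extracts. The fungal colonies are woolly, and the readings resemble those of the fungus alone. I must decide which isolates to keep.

Those woolly colonies make me reluctant to discard anything. Heavy growth can leave an induced colour almost undetectable, perhaps by spreading a limited signal among too many cells. Switching to minimal medium is unlikely to be enough, since that also supports dense mycelium.

I will confine the food to two 15 mm wells, each filled with an agar that suits its occupant. The surrounding agar will contain 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, with no carbon or nitrogen source added. I will try several spacings and score the thin outgrowth before the colonies meet, comparing its near and far sides.

The evidence for this layout is qualitative and comes from another fungus. I must therefore check that Talaromyces alone spreads off its plug without reddening from hunger. Malt plates run alongside will show whether the change helps.

If the red is faint, I will thin the fungus further. Promising isolates will then be retested inside dialysis tubing, and I will confirm the pigment by LC-MS.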